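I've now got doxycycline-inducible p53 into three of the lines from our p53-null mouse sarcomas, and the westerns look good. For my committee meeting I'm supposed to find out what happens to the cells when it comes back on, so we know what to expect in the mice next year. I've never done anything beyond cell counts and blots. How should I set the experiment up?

I'd run a one-week time course measuring arrest, senescence and death, followed by a washout. Expect mostly arrest and senescence, the usual response of mouse sarcomas to restored p53.

1. Titrate doxycycline from 10 to 1,000 ng/mL in tetracycline-free serum, and take the lowest dose giving full p21 induction. Massive p53 overexpression can cause killing you won't reproduce in mice.
2. Seed about 30,000 cells per well in six-well plates, with and without doxycycline, refreshing it every two days. Split controls before confluence. Include parental cells with doxycycline, and do three independent runs.
3. Photograph and count with trypan blue on days 0, 1, 2, 4 and 7, including floaters.
4. Blot for p53, p21 and cleaved caspase-3 at 24, 48 and 72 hours, again keeping floaters. Use 1 µM staurosporine for four to six hours as a death control.
5. On days 2 and 7, give 10 µM EdU for two hours, then stain with a kit and count labeled nuclei to measure division.
6. On day 7, stain subconfluent wells for senescence-associated beta-galactosidase. Incubate overnight at 37°C without CO2, which would shift the pH.
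7. Also on day 7, replate 500 live cells per well without doxycycline, alongside untreated cells, and stain colonies with crystal violet ten days later.
8. Check death in 3D too, since plastic can hide p53-driven apoptosis. This may not hold for sarcomas, so compare both formats. Embed 5,000 cells per well of a chambered coverslip in cold 3:2 Matrigel and medium, set at 37°C and cover with medium. After two days, add doxycycline or vehicle for 72 hours, then stain intact gels with calcein AM and ethidium homodimer and count live and dead cells.

Falling counts with cleaved caspase-3 indicate apoptosis. Large, flat, blue cells that never regrow indicate senescence, while regrowth suggests reversible arrest. Check that any colonies still induce p53, because escapers take over quickly. If time is short, prioritize counts, blots and replating, and report the result as applying to monolayers.

Tell your committee that culture shows what the cells can do, but may not predict regression. Cells that only arrest in rich medium can die or be cleared by immune cells in a tumor. Repeating the counts in 1% serum and low oxygen is a useful check, and I'd propose a small graft pilot, harvested two and seven days after induction, before the main study.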